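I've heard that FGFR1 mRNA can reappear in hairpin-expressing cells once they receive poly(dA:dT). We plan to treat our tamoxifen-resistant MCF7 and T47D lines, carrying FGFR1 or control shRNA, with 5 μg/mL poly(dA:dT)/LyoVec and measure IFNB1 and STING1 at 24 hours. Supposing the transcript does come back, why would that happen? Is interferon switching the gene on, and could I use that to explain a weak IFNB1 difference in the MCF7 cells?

The effect is real. At that dose and time, silenced FGFR1 mRNA recovers partly in resistant T47D and completely in resistant MCF7, while its level in control-hairpin cells stays put.

Its cause remains unresolved. Interferon might induce FGFR1 as negative feedback, or the transfection complex might interfere with silencing. Present either only as a possibility.

Nor can you claim that it explains a weak IFNB1 difference. Knockdown clearly boosts IFNB1 induction in resistant T47D and gives only a trend in resistant MCF7, which makes the idea tempting. Yet it clearly raises stimulated STING1 only in the MCF7 line, where the mRNA recovers fully. Returning transcript need not mean that working protein returns in time to matter.

Here is how to proceed.

1. For each line, prepare control and knockdown cells, each mock-treated and stimulated. Resting validation misses the rebound, as does stimulating only the controls.
2. Measure FGFR1 in the same harvest RNA as IFNB1 and STING1. This is the step that matters most.
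3. Within each treatment, subtract control ΔCt from knockdown ΔCt, where ΔCt is FGFR1 Ct minus reference Ct. With near-perfect amplification, the fraction remaining is 2^(−ΔΔCt). A higher fraction after stimulation indicates rebound.
4. If it rises, blot for FGFR1 at the start and at early, middle and final time points. Include cells given LyoVec alone, to see whether the reagent has an effect without DNA.
5. If protein returns, first try an approach that doesn't depend on RNA interference, such as a knockout or acute inhibitor. That would test whether there is a hidden effect to find.

Overexpressing FGFR1 lowers IFNB1 induction in MCF7, but that shows that extra FGFR1 can suppress the response and leaves your knockdown question open. Wherever FGFR1 has rebounded and IFNB1 shows no clear difference, report both measurements and call the comparison inconclusive.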